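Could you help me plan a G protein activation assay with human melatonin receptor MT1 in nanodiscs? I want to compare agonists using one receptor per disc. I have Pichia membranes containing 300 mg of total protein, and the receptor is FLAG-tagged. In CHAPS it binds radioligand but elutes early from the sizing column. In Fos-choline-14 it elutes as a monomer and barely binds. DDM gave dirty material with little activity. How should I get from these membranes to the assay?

You need active monomers before you assemble any discs. Your CHAPS material could put several receptors in each disc, while your Fos-choline-14 material is inactive.

Use both detergents, keeping Fos-choline-14 at least equal to CHAPS by weight throughout purification. It may seem safer to use plenty of CHAPS and taper the harsher detergent away, but a four- to fivefold CHAPS excess brings oligomers back. Just 0.1% CHAPS preserves binding. It can sit below its critical micelle concentration of about 0.5% because Fos-choline-14 provides the micelles.

1. Base all purification buffers on 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM D600, with cholesteryl hemisuccinate at one tenth of the detergent weight.
2. Extract at 2 mg/mL protein, which is 150 mL for your batch, with **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v) plus 1 mM PMSF. After five minutes at room temperature, spin at 100,000 × g for 45 minutes.
3. Run the anti-FLAG and sizing columns in **0.1% of each detergent**, and pool the monomers. Plan on roughly half a milligram.
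4. Confirm particle size by negative-stain electron microscopy, since oligomers can look uniform too.
5. Dilute an aliquot into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate for saturation binding, precipitating with gamma globulin and PEG before filtration. Bmax in pmol/mg times mass in kDa, divided by one million, gives the apparent active fraction. Expect only about a tenth.
6. If the preparation needs tuning, fix Fos-choline-14 and find the lowest CHAPS concentration that keeps the monomers binding.
7. Check affinities against mammalian membranes, because those in yeast membranes are often ten- to a hundredfold weaker.
8. Reconstitute with excess scaffold and lipid to favor single occupancy. Measure nucleotide exchange alongside empty discs, looking for roughly tenfold stimulation with a reference agonist before comparing your compounds.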